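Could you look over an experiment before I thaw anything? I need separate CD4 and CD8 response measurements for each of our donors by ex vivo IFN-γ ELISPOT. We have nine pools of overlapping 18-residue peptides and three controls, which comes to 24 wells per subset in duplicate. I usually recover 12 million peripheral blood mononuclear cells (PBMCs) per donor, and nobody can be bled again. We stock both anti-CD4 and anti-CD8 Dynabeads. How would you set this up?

Run every cell through a single anti-CD8 separation and plate both fractions, leaving the CD8 cells on their beads. They need no extra antigen-presenting cells and give roughly the counts you would get from CD4-depleted PBMCs. Two parallel depletions would throw away half of each subset and fill only 12 of your 24 wells.

1. Count the PBMCs and suspend them at 6 million/ml in PBS with 2% serum, which is 2 ml for you.
2. Add five to ten washed anti-CD8 beads per expected CD8 cell, and rock for 20 minutes at 4°C.
3. Collect the unbound cells on the magnet, clear them on it again, and pellet them for your CD4 wells.
4. Wash the bound cells twice for your CD8 wells.
5. Give each fraction 1 ml of culture medium per 5 million starting PBMCs, here 2.4 ml, and plate 100 µl per well.
6. Bring each peptide to a final 3.3 µg/ml for CD8 wells and 0.33 µg/ml for CD4 wells.
7. Incubate for 24 hours, develop, and report spots per 500,000 starting PBMCs.

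Please don't swap in the anti-CD4 beads, because captured CD4 cells may yield only a third of their spots. Don't share one peptide dilution either. The high dose can cost a similar share of the CD4 signal, while the low dose can erase CD8 responses to 18-mers.

Those CD4 penalties rest on little evidence, and CD8 sensitivity near the detection limit is uncertain, so practise on spare cells from known responders. Titrate both fractions with matched DMSO, and compare bound CD8 cells with CD4-depleted PBMCs from equal inputs. If you have a flow cytometer, confirm that CD8 depletion exceeds 95%. Make one control a pool of common viral CD8 epitopes, though some donors won't recognize it.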